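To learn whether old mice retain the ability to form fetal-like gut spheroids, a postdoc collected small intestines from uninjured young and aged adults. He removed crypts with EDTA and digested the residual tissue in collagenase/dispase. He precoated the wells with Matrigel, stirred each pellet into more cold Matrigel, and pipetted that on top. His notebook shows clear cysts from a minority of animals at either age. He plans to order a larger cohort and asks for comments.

Hold the order and change the seeding. Although the wells were coated, the cells arrived already suspended in gel and had no chance to settle and attach. With embedding, only about a third of mice can be expected to produce spheroids, so his empty wells say little about age.

He should keep the coating, using 150–200 µL per well in a 24-well plate, fully set. The washed pellet must then go on in liquid: about 250 µL of EGF/Noggin/R-spondin (ENR) medium. Give it an hour at 37°C, draw off the medium gently, and only then apply 100–150 µL Matrigel. When that is firm, add 500 µL ENR containing 10 µM Y-27632. Move to basal medium after two days, feed on alternate days, and look for cysts around day six.

Most or all ordinary adults should then be productive. Spreading may imitate injury and wake quiescent cells, but this is unproven, and support for the technique comes from one laboratory. Dividing a few digests of each age between both formats will check it locally.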